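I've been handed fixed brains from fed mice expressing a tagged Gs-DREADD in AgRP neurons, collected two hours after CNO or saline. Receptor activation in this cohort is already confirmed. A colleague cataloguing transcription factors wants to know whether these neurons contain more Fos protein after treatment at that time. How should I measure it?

The ordinary method is c-fos immunostaining, and I hesitate because a test with a hidden extra requirement misses real activity. Injured rats that decline to grip a rotating rod, for instance, score zero whatever their ability. Gs activation in AgRP neurons can similarly phosphorylate CREB and drive feeding without detectable c-fos, which makes c-fos a poor way to validate it.

That may well happen in these brains. But it would mislead only if I were using Fos to infer signalling, and my colleague wants Fos itself. An activated neuron with no extra Fos is a correct negative for this question. I'll use the usual c-fos stain, measure it in tagged cells for each mouse, and report the difference between CNO and saline with its confidence interval.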